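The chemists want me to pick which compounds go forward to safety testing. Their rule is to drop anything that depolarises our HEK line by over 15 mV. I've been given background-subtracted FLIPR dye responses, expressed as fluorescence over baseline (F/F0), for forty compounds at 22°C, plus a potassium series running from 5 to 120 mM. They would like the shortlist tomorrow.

Potassium steps give predictable voltages only when K⁺ dominates the potential, which even HEK cells don't guarantee. If it does, Nernst calibration can come within roughly 10% of clamp. I'll fit ln(F/F0) against ln(K/5) above 10 mM, intercept free. The slope is the apparent charge's magnitude, ideally near 0.7, and ΔV = 25.4 mV × ln(F/F0)/slope. At 1 or higher, as borrowed Goldman-Hodgkin-Katz permeabilities can produce, I risk passing bad compounds. Well under 0.6, weak potassium responses may be doubling my estimates or worse, so I'd get electrical confirmation before rejecting anything.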